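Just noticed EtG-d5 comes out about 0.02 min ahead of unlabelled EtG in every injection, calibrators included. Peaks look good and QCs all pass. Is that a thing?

Yes, that's the normal deuterium isotope effect. Deuterated compounds interact slightly less strongly with a reversed-phase column, so they often elute a little ahead of the unlabelled version, and 0.02 min is unremarkable for a d5 label.

It only matters if the peaks separate enough to experience different ion suppression. At about a second apart, with good peaks and passing QCs, you have no sign of that, so carry on as you are.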